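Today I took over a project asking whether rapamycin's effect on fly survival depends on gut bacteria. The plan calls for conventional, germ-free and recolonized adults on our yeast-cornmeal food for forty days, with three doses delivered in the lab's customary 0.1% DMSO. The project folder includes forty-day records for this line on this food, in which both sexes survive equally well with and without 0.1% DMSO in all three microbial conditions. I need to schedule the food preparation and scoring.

A hasty reading would blame any extra germ-free deaths on the DMSO and could dismiss a real drug effect. That suspicion is justified when a level such as 2.5% has been carried over from conventional flies, because it can kill germ-free adults on its own. A solvent-free control then reveals the damage but cannot restore the dose-response curve. In that situation I would redesign around 0.25% or less and test the vehicle in each microbial condition.

Here, the folder settles the matter. Our level is already low and has been validated for the same line, diet and duration, including in recolonized flies. I can follow the existing plan.

1. I will keep DMSO at 0.1% for every dose and microbial condition.

2. I will divide each final dose by 0.001 to get its stock concentration. A 10 µM dose needs a 10 mM stock, added at 100 µL per 100 mL of food.

3. I will make sure the strongest stock has dissolved completely before filter sterilizing it, since the filter would remove undissolved drug.

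4. I will run all three conditions together, each with its routine vehicle and solvent-free vials, and confirm their microbial status.

5. I will record deaths for forty days, keeping the sexes separate because their sensitivity to a compound can differ.

6. I will check that the two controls still agree within each condition, as I would in any run.

7. I will estimate rapamycin's effect against each condition's own vehicle group, then compare the sizes of those effects.

A new line, another diet or a longer exposure would call for a fresh vehicle pilot. We are changing none of those, so I will book the food preparation for this week.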